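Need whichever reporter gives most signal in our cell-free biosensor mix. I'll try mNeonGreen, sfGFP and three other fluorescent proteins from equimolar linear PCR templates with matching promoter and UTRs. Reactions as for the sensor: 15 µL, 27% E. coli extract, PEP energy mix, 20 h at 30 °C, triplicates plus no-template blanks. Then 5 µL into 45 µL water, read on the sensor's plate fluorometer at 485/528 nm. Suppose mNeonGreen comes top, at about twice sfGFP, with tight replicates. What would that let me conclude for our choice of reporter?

Endpoint fluorescence combines how much protein is made, how much matures and how bright each molecule is at 485/528 nm. mNeonGreen could therefore lead partly because the extract makes more of it. That would matter for a claim about molecular brightness, but the sensor benefits from extra signal whatever its source. The templates are matched, and the mix, incubation and reader are the sensor's own, so any yield advantage is part of what I am selecting for. A twofold gap with tight triplicates is also well beyond pipetting scatter.

Use mNeonGreen. It gives the most signal of the five under our sensor conditions, about twice that of sfGFP.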